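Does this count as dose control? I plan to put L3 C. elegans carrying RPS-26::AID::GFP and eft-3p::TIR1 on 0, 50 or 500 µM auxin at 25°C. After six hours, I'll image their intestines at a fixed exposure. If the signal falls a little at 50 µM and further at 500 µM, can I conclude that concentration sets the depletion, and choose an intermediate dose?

Best answer. Yes, with the usual replication, although tuning an inducer is only useful if the machinery it activates affects the pool being measured. That link can fail across generations. Mothers with gld-1p::TIR1 produce hatchlings with normal RPS-26 even on 1 mM auxin. The cause is unresolved, and the solution there is to switch to sun-1p before titrating.

That difficulty involves treating one animal and measuring its descendants, and your experiment has no such step. The eft-3p driver supplies TIR1 to the very intestinal cells that you image, during the treatment itself. A graded fall would show that they respond to concentration.

Keep your driver, subtract background, and normalise to the untreated larvae. Then try a few doses between 50 and 500 µM, and use whichever gives the reduction you want at six hours.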